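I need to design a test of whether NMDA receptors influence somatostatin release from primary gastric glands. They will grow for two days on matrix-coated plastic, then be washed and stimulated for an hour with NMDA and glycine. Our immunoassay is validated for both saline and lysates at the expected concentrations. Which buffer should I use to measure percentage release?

Assay sensitivity is the familiar concern, but the validation settles it.

The customary omission of magnesium bothers me more, because it changes the fluid around something that must remain attached. Once an object comes loose, its readings can describe the separation instead of the treatment. Perfusion can detach membrane bulges from antibiotic-treated bacteria, which probably contributes to the bulges' longer lifetimes under flow.

Here, glands shed during stimulation would be absent from the lysate, making secretion look greater than it is.

Established intestinal crypts can lift rapidly in magnesium-free buffer even with calcium present, probably because integrins lose their grip. For gastric glands this is only a suspicion. I will keep 1.2 mM magnesium as my default and run mock assays at 1.2, 0.6, 0.3 and 0.1 mM, photographing identical fields before and after. A usable reduction should leave gland counts, LDH leakage and basal secretion unchanged.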